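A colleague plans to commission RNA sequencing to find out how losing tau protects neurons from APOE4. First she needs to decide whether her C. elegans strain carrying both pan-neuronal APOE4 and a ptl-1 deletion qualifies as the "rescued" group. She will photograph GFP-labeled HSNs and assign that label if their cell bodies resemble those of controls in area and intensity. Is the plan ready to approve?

Her sequencing groups could be mislabeled, because the deletion by itself makes somas look bigger and fainter without raising internal hatching. She should count kinked or hooked axons between soma and vulva in sterilized day 3 adults. These track egg-laying failure and its partial rescue. Blebbing, beading and missing processes or cells also track that failure and deserve a separate tally, with losses confirmed independently of GFP. Approve the "rescued" label once morphology ranks control, deletion-only, APOE4 and combined strains as internal hatching does in fertile animals.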